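A hasty reader takes every bump in a PCR sizing trace of long DNA repeats for a distinct population of molecules. Yet the bumps move between reactions, possibly because few long templates amplify. Measuring one product again cannot show this.

Likewise, plankton RNA can suggest a seasonal change of diet that disappears with another reference database, probably because missing references resemble silent genes. Resampling the reads leaves the database untouched. Both checks repeat only what comes after the uncertain step.

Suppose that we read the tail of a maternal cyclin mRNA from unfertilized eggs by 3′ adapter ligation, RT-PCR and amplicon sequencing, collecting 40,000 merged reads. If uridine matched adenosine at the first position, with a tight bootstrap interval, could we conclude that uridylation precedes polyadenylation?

This interval also comes from inside one preparation, and so omits whatever the preparation contributes.

| Case | Held fixed | Doubtful detail |
|---|---|---|
| Repeats | One PCR | Local peaks |
| Plankton | One database | Diet switch |
| Tails | One library method | Initial uridine |

We risk building a mechanism on an overcount. For unknown reasons, amplicons can show this much junction uridine when other methods find little. Unlike the wandering peaks, it may recur in fresh PCRs, so confirmation needs a different kind of library.

Prepare ribodepleted RNA-seq from the same stage, and count first tail bases in a few dozen reads crossing this junction. Until position and frequency agree, report a possibly technical amplicon observation and infer no order of addition.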